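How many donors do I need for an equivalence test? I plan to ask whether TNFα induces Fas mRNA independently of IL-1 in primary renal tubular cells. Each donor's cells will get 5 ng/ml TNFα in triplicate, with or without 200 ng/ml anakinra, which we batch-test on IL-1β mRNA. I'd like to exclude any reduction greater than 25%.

Your calculation assumes that the measured response will shrink when its input is partly removed. A response on its plateau won't, however precisely you measure it. Immunologists meet this with heavily tagged proteins: tag-specific B cells already dominate so thoroughly that a mutation favouring them shows nothing until the tagging is reduced.

Fas plateaus at roughly 40 pg/ml IL-1β in these cells, well before your batch-test transcript. That is probably why your anakinra dose can cut the latter tenfold under a strong IL-1β challenge without touching Fas. More donors might just tighten the interval around a misleading zero.

Before fixing the sample size, establish the antagonist dose on Fas itself. Run IL-1β dilutions at your harvest time until Fas induction disappears. Then titrate anakinra against a fully inducing dose that covers likely endogenous exposure, aiming for near-baseline Fas without toxicity. If you get there, estimate donor variation at that concentration and calculate your numbers. Budget six conditions per donor: vehicle, TNFα and IL-1β, each with and without drug. Equivalence supports independence only when the IL-1β pair confirms Fas blockade.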